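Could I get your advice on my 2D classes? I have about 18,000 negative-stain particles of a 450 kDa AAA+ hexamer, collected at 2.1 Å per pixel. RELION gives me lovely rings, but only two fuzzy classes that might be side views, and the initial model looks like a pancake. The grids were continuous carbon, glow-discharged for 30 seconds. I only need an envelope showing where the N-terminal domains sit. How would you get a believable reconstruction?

Your hexamer is almost certainly lying face down on the carbon, so I would collect tilted data and try a different grid surface. Missing side views leave the height poorly defined, and drying flattens the particle further. More untilted images of the same grid are unlikely to help.

- Start by tilting your existing grid. Collect 15,000 to 20,000 particles across 30°, 45° and 55°, estimate defocus locally, and merge them with your current set. Your pixel size is fine.
- Change the surface to get true side views. After glow discharge, apply 0.01% polylysine for a minute, rinse with water and add the protein. Also try carbon without glow discharge, or discharged in amylamine. About 30 micrographs and a 2D run per condition should identify the best.
- Image deeper stain, which supports side views and reduces flattening. Use fresh 0.75 to 1% uranyl formate and blot less.
- If the N-terminal domains are blurred, add 1 to 2 mM ATPγS or ADP with magnesium. GraFix or 0.05% glutaraldehyde for ten minutes, quenched with Tris, may also steady them.

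Meanwhile, check that your picker is not missing side views, which resemble bars or double stripes. Pick without templates, then reclassify the non-ring particles separately with a mask of about 200 Å. Real side views should be about as wide as the rings.

For the initial model, reduce the top views until they no longer dominate, and run several starts in C1. Apply C6 only if the map supports it, since many AAA+ hexamers are spirals. If the models disagree, fall back on random conical tilt with pairs at 0° and 55°.

Expect 20 to 25 Å resolution. I would believe the map if its projections match your classes and a homologous ATPase ring fits, leaving extra density that recurs in independent runs. Mobile N-terminal domains can average away entirely, in which case 2D classes of a deletion construct or Fab-labelled sample will locate them more convincingly.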